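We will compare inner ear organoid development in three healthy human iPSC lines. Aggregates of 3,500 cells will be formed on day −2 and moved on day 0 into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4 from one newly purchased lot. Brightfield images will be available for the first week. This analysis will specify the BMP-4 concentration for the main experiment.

The selected concentration will be that giving a mean day 3 outer epithelial thickness nearest 36 µm (expected SD about 6 µm). Published doses will not be assumed, since lots reportedly differ up to sixteenfold. One line will receive zero and a doubling series spanning 0.625 to 20 ng/mL, with ten aggregates per dose each measured at three sites. The result should transfer to the remaining lines, where it will be checked alongside adjacent doses. As other laboratories' results are mixed, day 21 otic marker staining will verify the choice.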